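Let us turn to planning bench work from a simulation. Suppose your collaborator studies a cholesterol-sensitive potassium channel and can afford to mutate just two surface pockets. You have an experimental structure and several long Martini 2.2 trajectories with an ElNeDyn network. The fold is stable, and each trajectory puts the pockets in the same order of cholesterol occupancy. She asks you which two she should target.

If you simply send her the top two, she may spend months mutating a pocket that the model created while the real site goes untested. Remember where the elastic springs are attached. They join backbone beads. A tyrosine that should lie against the core is free to roll outward, where it can block cholesterol or offer it a new surface. Your backbone plot stays flat, and all your trajectories can make the same mistake.

So before you rank anything, look at the side chains. List the large ones, aromatics especially, around every pocket, including pockets known from related channels. Convert the experimental structure to beads and measure from each residue's outermost bead to a backbone bead in the core. Call that distance x, and follow it for a few microseconds. Does it leave its starting value and remain out in the lipid?

If so, ask whether the real residue does that. When experimental structures and atomistic runs consistently keep it inward, you have grounds to intervene. When it also wanders atomistically, let it wander.

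For the artificial cases only, add V = ½k(x − x₀)², where x₀ is the reference distance. Because this is an internal distance, the channel can still tilt and diffuse. Begin with k equal to RT divided by the atomistic variance of x. Adjust it to recover the orientation, and never to promote your favorite pocket. Start again from the correct pose, and leave that spring on through equilibration and all of production.

Finally, verify that x matches the reference, set the old and new occupancies side by side, and make sure remote pockets have hardly moved. The evidence for this artifact comes from one position in one protein family, so your channel may pass untouched. Once you have looked, you can choose her two pockets.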